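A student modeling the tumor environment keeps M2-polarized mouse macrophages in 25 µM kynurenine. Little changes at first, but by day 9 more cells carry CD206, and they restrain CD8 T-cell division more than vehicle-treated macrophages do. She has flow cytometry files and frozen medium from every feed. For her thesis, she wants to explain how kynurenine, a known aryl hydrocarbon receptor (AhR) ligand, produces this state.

**1. How does such a late response arise?**

Macrophages process kynurenine into quinolinate using kynurenine 3-monooxygenase, kynureninase and 3-hydroxyanthranilate dioxygenase. A long culture therefore exposes them to a molecule nobody added. Quinolinate is the likely mediator, and going straight to AhR would overlook it. Mass spectrometry of her frozen medium can show when it appears.

**2. Which experiment identifies the active molecule?**

She should give wild-type and kynureninase-knockout macrophages vehicle, kynurenine or equimolar quinolinate, then measure CD206 and T-cell suppression early and late. She must also verify that the knockout lowers quinolinate production. If conversion is required, knockout cells will ignore kynurenine yet respond to quinolinate. That rescue matters because it shows they remain capable of responding. A persisting kynurenine effect favors direct signaling or another metabolic branch.

**3. If quinolinate rescues, what mechanism may she propose?**

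Released quinolinate activates NMDA receptors, Foxo1 is phosphorylated and lost, and derepressed PPARγ raises CD206. The receptor assignment rests mainly on drugs, so she should check it by knockdown. An AhR contribution remains possible.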